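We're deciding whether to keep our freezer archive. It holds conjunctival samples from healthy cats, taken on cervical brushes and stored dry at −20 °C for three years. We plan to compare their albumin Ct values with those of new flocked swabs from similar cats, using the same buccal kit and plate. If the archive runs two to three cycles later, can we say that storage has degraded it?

Your old and new samples differ in collector as well as age. Collectors start with unequal loads, and the harsher one needn't be ahead, since contact, retention and release count alongside scraping. Here the archive probably began with less, so you could blame the freezer and discard sound material.

On healthy feline conjunctiva, a small flocked swab gives five to six times more host DNA than a cervical brush, probably helped by a closer fit. That's about 2.5 cycles, enough to explain your whole gap. Sample about 28 new healthy cats with both the swab and the archive's brush model, randomising eyes, and freeze the samples briefly. Compare old brushes with new brushes to assess storage, and use the within-cat pairs to confirm the swab for future collections.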